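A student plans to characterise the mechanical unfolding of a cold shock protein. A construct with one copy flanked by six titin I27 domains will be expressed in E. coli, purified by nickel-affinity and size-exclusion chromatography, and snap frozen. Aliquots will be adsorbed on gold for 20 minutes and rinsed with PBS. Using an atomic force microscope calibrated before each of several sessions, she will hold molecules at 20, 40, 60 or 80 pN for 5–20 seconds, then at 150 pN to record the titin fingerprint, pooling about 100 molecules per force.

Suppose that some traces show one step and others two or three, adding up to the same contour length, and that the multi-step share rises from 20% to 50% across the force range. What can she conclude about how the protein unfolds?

She can conclude that the protein does not unfold by a simple two-state mechanism. It can unfold in one apparent step or through one or two partly folded intermediates, and higher force favours the routes with detectable intermediates. This supports an energy landscape with competing unfolding pathways.

The titin fingerprint shows that each accepted trace comes from a single construct, which contains only one cold shock domain. Because the small steps add up to the same contour length as the single step, they represent that same domain unfolding in stages. The trend is also well beyond sampling noise: with about 100 molecules per force, the 30-point rise has a standard error of roughly 6 points.

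Since the traces are pooled, could there simply be two kinds of molecule, or differences between sessions? All the molecules come from the same purified material, and the tip picks them up without regard to the force that will be applied. A fixed damaged or misfolded subpopulation would therefore be sampled about equally at every force, which gives no reason to expect a rise from one fifth to one half. Truncated or already partly unfolded domains would also release less length. Calibration errors between sessions are roughly 10%, small beside a fourfold range of force, and would not split one step into three. Neither source of variation is a good explanation for the pattern.

The direction of the trend is informative too. If every molecule followed one route, and single steps merely reflected missed intermediates, higher force should shorten those intermediates' lifetimes and make more traces look like single steps. She sees the opposite. Single steps may still hide very brief intermediates, but the results indicate that force shifts the protein between alternative unfolding routes, with about half of the molecules taking a multi-step route at 80 pN.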